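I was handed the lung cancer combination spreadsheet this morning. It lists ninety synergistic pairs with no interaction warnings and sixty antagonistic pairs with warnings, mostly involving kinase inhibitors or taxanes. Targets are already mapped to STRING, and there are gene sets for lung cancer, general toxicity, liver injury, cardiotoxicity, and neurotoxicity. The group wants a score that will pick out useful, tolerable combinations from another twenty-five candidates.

My first impulse is to calculate shortest-path separation and penalize anything near toxicity genes. That would probably punish the good pairs, since synergistic, unflagged combinations tend to be closer to both the cancer and toxicity sets. Perhaps they simply have more targets, or better-connected ones. That is untested, so I can probe it with unrelated gene sets and random targets matched for count and degree, without assuming that correction will flip the direction.

What I need is a measure of where each pair's influence concentrates.

1. I'll keep STRING edges above 400 and pool each pair's targets as seeds.
2. I'll iterate p ← 0.5Wp + 0.5p₀ to convergence, with W the normalized adjacency matrix and p₀ giving equal weight to every seed.
3. I'll sort the non-seed probabilities and keep genes above the elbow, where the curve is farthest from the line between its endpoints.
4. I'll run positive-tailed preranked enrichment on each disease and toxicity set of 5–500 genes, saving the normalized scores.
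5. I'll compare groups by rank-sum tests in both directions. I expect more disease enrichment among synergistic pairs and more general and liver toxicity enrichment among adverse ones. Heart and nerve sets may still point the wrong way, so I'll inspect their overlap with the lung cancer genes.
6. Within training folds only, I'll select sets that differ as expected and choose cutoffs maximizing balanced accuracy, probably near 1.2. Disease sets vote +1 above the cutoff and −1 below, and toxicity sets do the reverse. I'll average within each category, average the two results, and call positive scores effective.

I must report specificity on held-out lung pairs, because a model like this can pass about half the adverse pairs, and for a particular cancer it may pass them all. Our labels also tie synergy to safety, and generic warnings say little about individual organs. Whichever candidates score well will still need toxicity assays.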